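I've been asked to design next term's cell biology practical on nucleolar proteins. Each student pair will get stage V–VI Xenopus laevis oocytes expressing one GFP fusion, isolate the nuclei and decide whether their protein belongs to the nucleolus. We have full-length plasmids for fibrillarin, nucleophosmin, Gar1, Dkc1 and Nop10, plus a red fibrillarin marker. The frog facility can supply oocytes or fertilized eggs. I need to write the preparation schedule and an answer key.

I can't simply put "bright nucleoli" against all five in the key. Fibrillarin, nucleophosmin and Gar1 will accumulate in oocyte nucleoli, but I should expect Dkc1 and Nop10 to reach the nucleus with no detectable nucleolar enrichment. That is practical experience without a settled explanation. Students given those two would do everything properly and then reject a true resident, especially with Gar1, a member of the same complex, glowing at the next bench.

The main change is to give the Dkc1 pairs embryos as well, since I can expect it to accumulate there. My preparation will go as follows.

1. I'll make one mRNA batch per fusion and include the red fibrillarin marker in every injection.
2. I'll inject oocytes with 10 nL at 100 ng/μL, 24–72 hours before class.
3. I'll inject the same Dkc1 batch into one- or two-cell embryos, starting with the customary 100–500 pg, timed so that they have finished gastrulation by class.
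4. Students will isolate oocyte nuclei in oocyte Ringer's solution (OR2) and image them. They will soak them in OR2 for 20 minutes to release soluble protein, then image again. The soak is for lowering background, and I won't present it as a rescue for Dkc1 or Nop10.
5. They will compare the green signal with the marked nucleoli in each preparation.

Nop10 needs a rehearsal, because whether it accumulates in embryos is an open question. I'll run it through both systems beforehand and use whichever shows enrichment. If neither does, I'll blot for intact protein, then try moving or shrinking the tag.

The key will say that enrichment supports nucleolar residence, while a negative oocyte result alone cannot exclude it. For Dkc1, full marks will go to students who compare both preparations and conclude from the embryos that it is nucleolar.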